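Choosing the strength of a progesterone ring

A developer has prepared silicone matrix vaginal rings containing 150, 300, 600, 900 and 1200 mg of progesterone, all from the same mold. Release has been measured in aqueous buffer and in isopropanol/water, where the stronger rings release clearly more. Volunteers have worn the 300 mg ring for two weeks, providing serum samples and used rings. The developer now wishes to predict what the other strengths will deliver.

It is tempting to scale up by the solvent results or by the square root of loading. Both assume that the matrix controls release. Yet progesterone dissolves poorly, and the vagina's 0.5–0.75 mL of fluid can apparently saturate despite continuous absorption. Beyond that point, quadrupling the loading adds almost nothing, and scaled predictions can be two to three times too high.

Begin by overlaying the buffer curves and assaying the used rings. If the curves overlap, and the rings kept most of their drug while releasing far less than in solvent, provisionally assign the same released mass to higher strengths. Confirm this with a second worn loading, because a closed flask may saturate when the body does not. A full correlation needs wear data across the range and proceeds as follows.

1. Describe each sink curve by P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where P0 is the burst, A the fast pool and B = loading − P0 − A. Include samples within the first eight hours.
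2. Replace the rates with α/(1 + γ) and β/(1 + γ), leaving the amounts unchanged. Adjust γ until release at removal equals mean initial minus residual content.
3. Do this separately for every loading. Above a ceiling, γ must climb steeply, so no single value will serve. Fit it against loading, for example quadratically, and never extrapolate.
4. Use the slowed rates as input to a population pharmacokinetic model, allowing separate absorption rates for burst and sustained release and log-normal variation in γ. Fit serum levels together with individual released amounts.
5. Omit one middle strength, refit, and predict its area under the curve and peak, aiming for errors within 10%.

Experience is confined to one product, saturation has not been measured directly, and peak predictions deserve particular scrutiny. Re-estimate the ceiling after changing drug, polymer or dimensions. Loading still matters for rings nearing depletion, and the sink test remains useful for distinguishing batches.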